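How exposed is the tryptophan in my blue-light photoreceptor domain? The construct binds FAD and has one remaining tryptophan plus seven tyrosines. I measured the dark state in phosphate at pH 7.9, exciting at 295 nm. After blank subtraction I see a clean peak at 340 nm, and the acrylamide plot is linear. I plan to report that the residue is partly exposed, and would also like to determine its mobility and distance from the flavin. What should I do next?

Replace that last tryptophan and measure the variant before reporting exposure. Keep the concentration, pH and instrument settings the same. If it barely emits, your analysis is fine.

The concern is tyrosinate, which absorbs at 295 nm and fluoresces at 340-345 nm. Free tyrosine has a pKa around 10.5, but values of 7-8 occur in proteins. From 1/(1 + 10^(pKa − pH)), a pKa of 8 gives about 44% ionization in your sample. That emission could make a buried tryptophan look partly exposed and bias the quenching slope either way. Your blank cannot remove it, and a clean peak and linear plot cannot exclude it.

If the variant does emit, measure its 295 nm absorbance against pH, with free tyrosine for comparison, and fit the pKa. A transition near your working pH points to tyrosinate. Titration alone is not conclusive, so check purity, folding and changes in the FAD. Subtracting the variant's spectrum is only a rough fix, as the mutation may affect the background.

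To isolate your site, put 7-azatryptophan there. Grow your original construct in a tryptophan auxotroph, wash, starve for about 30 minutes, add the analogue and induce. Use 310-320 nm excitation and detect around 380 nm. Check that unlabelled protein shows no band and that labelling preserves the photocycle and its kinetics.

For mobility, fit the anisotropy decay with r(t) = r₀exp(−t/θ). Expect θ around 1 ns for a mobile side chain, or the protein's tumbling time for a fixed one. Mobility is supporting evidence for exposure only.

For distance, take donor lifetimes with and without FAD and calculate E = 1 − τDA/τD, then R = R₀(1/E − 1)^(1/6), where R₀ is your pair's half-transfer distance. Since removing FAD may alter the fold, also estimate transfer from enhanced flavin emission. Quote a range if the residue is fixed, because changing the orientation factor κ² from the free-rotation value of 2/3 to 0.02 roughly halves R.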